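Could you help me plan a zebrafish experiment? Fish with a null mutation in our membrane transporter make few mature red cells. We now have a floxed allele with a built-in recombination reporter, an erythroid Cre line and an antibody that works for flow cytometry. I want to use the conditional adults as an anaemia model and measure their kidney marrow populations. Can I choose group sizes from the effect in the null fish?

Run a pilot first, because the null effect could greatly overstate yours. After the Cre promoter turns on, precursors may mature before excision occurs, or finish maturing on transporter they have already made.

1. Separate early precursors, late precursors and mature red cells. Score the reporter in each, and confirm loss of both alleles in sorted cells.
2. Measure transporter fluorescence in deleted cells. Subtract background, then divide by the background-subtracted value for control cells of equal maturity.
3. Compare stages within each fish. A shrinking deleted share suggests that escapees are taking over, while a growing share suggests ongoing deletion that cells tolerate.
4. Assay transport and count red cells separately, including age-matched null fish where they survive. Reduced transport need not cause anaemia.

The second step matters most. Plan around a null-like effect only if most precursors lose the protein before the stage at which null cells fail. If it lingers beyond that point, your fish may have normal counts, and I would validate an earlier driver before raising a large cohort.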